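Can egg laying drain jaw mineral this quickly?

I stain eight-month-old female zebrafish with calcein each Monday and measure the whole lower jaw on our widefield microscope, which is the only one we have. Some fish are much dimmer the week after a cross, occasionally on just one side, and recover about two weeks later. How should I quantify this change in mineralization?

Curves like yours can arise when the skin sheds stained material. Females as well as males have breeding tubercles on the jaw, arranged in a disc and a row on each side. Their dead, keratinized cap cells are leaky and fill with calcein. Caps are often shed after spawning, which darkens a patch within a day, and staining returns in 7–14 days. Your outline includes all of this, and background subtraction cannot remove it.

You can separate the tissues by position. At each session, photograph the tubercles in reflected light and fluorescence, adding a side view. Align each female's images and combine all her tubercle locations, including unstained ones, into one exclusion mask. Extend it until the glow fades, and apply it to every date. Keep your bone and background regions outside it.

Then plot the excluded patches separately alongside your crossing dates. Dips confined to those patches point to shedding. How much of the jaw signal comes from tubercles is not established, so check any remaining dip with histology or micro-CT.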